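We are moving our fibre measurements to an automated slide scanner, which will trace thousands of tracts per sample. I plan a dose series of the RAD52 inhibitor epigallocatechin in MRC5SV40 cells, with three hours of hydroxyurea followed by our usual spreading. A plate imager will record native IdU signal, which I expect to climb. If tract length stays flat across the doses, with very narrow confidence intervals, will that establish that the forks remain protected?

Add an S1 nuclease digest and a buffer-only mock digest beside your direct spreads, at least for vehicle and 50 µM epigallocatechin. Without them, a flat curve won't support your claim. In these cells under hydroxyurea, RAD52 inhibition raises nascent single-stranded DNA while ordinary tracts stay about full length, yet the S1 protocol shows MRE11-dependent shortening. A scanner will only measure the same full-looking tracts more precisely.

Seed enough dishes for all three preparations, with and without 50 µM mirin to inhibit MRE11. Label as usual and stall with 2 mM hydroxyurea. Keep your three-hour harvest, which falls inside the four-hour window before double-strand breaks accumulate.

Spread the direct samples immediately. Take the others through the complete procedure, without trimming it for throughput. First permeabilise them for 5–10 minutes with 0.5% Triton X-100 in 10 mM MOPS pH 7, 100 mM NaCl, 3 mM MgCl₂ and 300 mM sucrose. Wash in PBS, followed by digestion buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6). Give the digest dishes 20 U/mL S1 and the mock dishes plain buffer, both for 30 minutes at 37°C. Wash in digestion buffer and then 0.1% BSA in PBS, before scraping, pelleting and spreading.

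Scan everything with identical settings, and compare each inhibited sample with vehicle prepared the same way. Shortening exclusive to S1 shows single-stranded DNA that direct spreading overlooks, though it doesn't identify the structure being cut. If the mock also shows shortening while the direct spreads don't, look to handling.

Assess mirin rescue on the S1 slides, because mirin itself shortens conventional tracts in these RAD52-inhibited cells. Rescue there supports MRE11 dependence.

Run this small comparison first. If the difference emerges only with S1, use that preparation for the full dose series.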